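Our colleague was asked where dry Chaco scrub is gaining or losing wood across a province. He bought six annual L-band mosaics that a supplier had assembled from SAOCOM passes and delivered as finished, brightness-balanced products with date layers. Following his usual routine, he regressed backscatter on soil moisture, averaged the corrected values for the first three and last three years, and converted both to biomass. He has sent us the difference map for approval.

Approval should wait until he inspects the map along pass boundaries. The supplier's balancing may have weakened the link with moisture while leaving offsets, so his regression could leave bands of false change. He should calculate annual percentage change for all nine early–late pairings and divide each map by pass combination. In overlapping windows spanning several passes, he should flag combinations with outlying change statistics and mask areas flagged more often than not. He can then rebuild both averages, weighting each year by its remaining pairings, and verify that bands weaken while known clearings persist.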